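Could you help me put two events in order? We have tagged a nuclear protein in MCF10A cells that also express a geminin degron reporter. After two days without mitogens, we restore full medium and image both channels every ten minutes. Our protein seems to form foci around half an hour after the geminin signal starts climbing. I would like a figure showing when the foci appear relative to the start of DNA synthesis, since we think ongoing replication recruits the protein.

Your conclusion could reverse depending on where you put time zero. The geminin rise reports APC/C-Cdh1 inactivation. It is a fair marker of replication onset in cycling MCF10A cells, but after starvation it comes about an hour before detectable EdU incorporation. Foci that appear half an hour after the rise may therefore precede detectable synthesis. Locate that point before drawing the figure.

1. Fit each geminin trace near its sustained rise with F(t) = a + b·t + c·max(0, t − t0), where t0 is onset. Use this detector for all movies, since another would give a different delay.
2. Film released wells beside cycling wells. When many cells are entering S phase, give EdU for 10–15 minutes, fix immediately, and link each stained nucleus to its track.
3. Sort cells by time from onset to fixation into bins of 20–30 minutes, aiming for more than 50 cells in each.
4. Plot median EdU per bin for each condition. The delay, d, is where the median climbs above that of reporter-low G1 cells and remains there. Confirm that it is close to zero in cycling wells and similar across replicates.
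5. Compute entry time as t0 + d − release time. For your figure, plot the time of focus appearance minus (t0 + d), with both read from the movie clock.

Until then, you can draft the figure with d set to one hour, stating that assumption. The evidence for that value is too narrow to settle a half-hour ordering. Label any uncorrected axis as time from APC/C-Cdh1 inactivation.

Because d is a population estimate, also score foci and EdU together in the fixed cells, viewing EdU on a log scale to catch early starters. If nuclei with foci sit at background, say that foci precede detectable synthesis. Very slow replication could still be underway, so this alone would not rule out your recruitment model.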